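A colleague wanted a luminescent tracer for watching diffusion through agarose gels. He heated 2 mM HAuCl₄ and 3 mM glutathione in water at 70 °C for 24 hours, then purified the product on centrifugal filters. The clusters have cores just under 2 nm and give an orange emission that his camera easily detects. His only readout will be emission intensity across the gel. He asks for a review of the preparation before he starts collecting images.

The preparation suits the job, and he should go ahead with it.

This recipe deserves a second look when the clusters are meant to act as peroxidase mimics. Left unadjusted, the mixture is near pH 2, and its product oxidizes tetramethylbenzidine roughly 30 times more slowly than clusters of similar size grown at pH 10. For that use, one adds NaOH before heating and later runs the color reaction in acid.

His measurement, however, depends only on emitted light. No catalytic reaction contributes to the signal, so low peroxidase-like activity costs him nothing. He has followed the familiar route to luminescent clusters, and they are already bright enough. Faster catalysis would not imply brighter emission, and there is no reason to remake this batch in base.

The remaining checks are the usual ones for a tracer. He should image a cluster-free gel for background, confirm that intensity is proportional to concentration over his working range, and check for fading under the lamp. He can then record the diffusion profiles at fixed exposure.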